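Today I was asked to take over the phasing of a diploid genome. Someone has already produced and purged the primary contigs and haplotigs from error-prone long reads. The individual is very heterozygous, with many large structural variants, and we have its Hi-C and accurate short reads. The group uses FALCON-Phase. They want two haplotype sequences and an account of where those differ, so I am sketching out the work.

Structurally different haplotypes often stop aligning before a haplotig ends. Because FALCON-Phase discards whatever lies outside the aligned span, a successful run could quietly cost me several percent of the assembly. I will measure that loss and, if it matters, rewrite placement so each haplotig keeps its aligned location but extends from zero to its entire length. To verify retention, I will compare read k-mers before and after, pooling both phases; missing heterozygous k-mers should barely rise. I will read differences from unzip-style output, because pseudohaplotypes make regions without haplotigs look identical.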